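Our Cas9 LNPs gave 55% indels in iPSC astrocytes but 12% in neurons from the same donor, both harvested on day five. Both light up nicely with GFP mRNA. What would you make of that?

My best bet is that day five is too early for the neurons. Postmitotic neurons resolve Cas9 breaks differently from dividing cells, and their indels can keep accumulating for two weeks or more after a single delivery. The astrocyte result shows that your guide and particles are active, so I wouldn't reformulate yet.

There are three explanations worth considering, likeliest first:

1. Repair is slower and less often mutagenic. Neurons favor end joining that restores the sequence or leaves small indels, with little microhomology-mediated repair. Harvest later and look at the astrocyte indel spectrum. If larger deletions dominate, try two or three guides predicted to give single-base insertions.
2. The neurons get too little active Cas9. GFP is stable and easy to see, whereas editing needs a much longer mRNA translated while the guide survives, so a formulation can suit one cargo and not the other. Stain both cell types for Cas9 at about 8 and 24 hours, with MAP2 to confirm that the positive cells are neurons. If it is weak, titrate the dose and add ApoE at around 1 µg/mL, since astrocytes make their own and neuronal medium is usually serum-free. Use chemically modified sgRNA too.
3. The target is less accessible in neurons. This becomes likelier if the gene is silent in them, and the fix is a guide in more open chromatin.

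One plate should separate these. Treat neurons with your current dose and twice that, with and without ApoE, and harvest on days 5, 14 and 21. Include a validated control guide, such as one against B2M. Rising indels point to timing, improvement with dose or ApoE points to delivery, and good editing only with the control points to your guide or locus. Watch for glial overgrowth, since a few readily edited dividing cells can masquerade as a late rise.

If editing is still low at three weeks, compare a few formulations carrying Cas9 mRNA and the same guide at matched dose, reading indels and viability at two weeks. Include any you passed over on GFP, since in neurons even a severalfold dimmer one can edit better, though only sequencing will tell. You can also try a second dose, or edit the iPSCs or progenitors before differentiation, provided the gene isn't needed to make neurons.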